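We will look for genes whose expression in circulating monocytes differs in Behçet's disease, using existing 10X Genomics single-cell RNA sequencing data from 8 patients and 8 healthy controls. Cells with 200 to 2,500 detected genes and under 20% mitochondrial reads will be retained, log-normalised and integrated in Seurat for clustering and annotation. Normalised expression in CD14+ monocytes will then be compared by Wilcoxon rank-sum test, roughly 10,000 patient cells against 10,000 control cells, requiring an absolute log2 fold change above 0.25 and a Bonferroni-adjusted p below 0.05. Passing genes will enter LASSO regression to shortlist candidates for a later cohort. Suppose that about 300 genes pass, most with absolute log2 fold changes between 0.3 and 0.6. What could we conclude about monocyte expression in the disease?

The test responds to any shift in a transcript's share of captured RNA between two pools of cells. Disease can cause such a shift, but so can genotype, medication, a recent infection or slow blood processing. Each affects a donor's roughly 1,250 monocytes together, so the analysis treats 16 independent people as 20,000 independent observations.

If Behçet's disease had no effect, would the list be empty? For a variable gene with a between-donor standard deviation of roughly 0.4 log2 units, the difference between two groups of eight has a standard error of 0.2. Chance differences of 0.3 would then arise in roughly one such gene in eight, often with tiny cell-level p values. Bonferroni correction cannot repair those values, and integration leaves the tested expression unchanged. Two healthy groups could therefore yield hundreds of similar hits.

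The 300 genes consequently do not establish disease-associated expression. Some may be real, but many probably reflect donor variation, which LASSO on the same data would inherit. Sum raw monocyte counts per donor, compare eight against eight in edgeR or DESeq2 with false discovery control, and shortlist from that result. Rerunning the original pipeline with diagnoses shuffled between donors would show whether 300 hits is unusual.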